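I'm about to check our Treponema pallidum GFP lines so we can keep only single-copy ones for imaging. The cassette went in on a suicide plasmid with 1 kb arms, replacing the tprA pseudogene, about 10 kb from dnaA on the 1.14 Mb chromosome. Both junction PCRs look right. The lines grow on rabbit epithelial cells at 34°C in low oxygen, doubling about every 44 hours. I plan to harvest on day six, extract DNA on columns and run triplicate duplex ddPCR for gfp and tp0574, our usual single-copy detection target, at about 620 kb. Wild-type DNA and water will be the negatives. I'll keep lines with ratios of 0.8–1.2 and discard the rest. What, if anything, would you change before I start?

The ratio will compare gfp, about 10 kb from dnaA, with tp0574 at about 620 kb. On a circular chromosome of 1.14 Mb, that puts the cassette beside the presumed origin and the reference almost opposite. Cells harvested on day six should still be growing, and any partly replicated chromosome will carry two copies of the cassette before it carries two of tp0574. A correct line could therefore read above one.

Does slow growth make that negligible? If replication takes only a few hours out of 44, the excess is a few percent. However, the ratio passes 1.2 once replication occupies about twelve hours, and the doubling time doesn't tell me how fast the forks move. I can't assume they are quick in this organism. Triplicates would simply reproduce the bias, and negatives lacking gfp couldn't reveal it.

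Rabbit DNA worries me less, because it should contribute neither target, and the wild-type control will expose cross-reaction if grown on the same cells. Column recovery should be similar for two loci on one chromosome. Leftover suicide plasmid could inflate gfp, but it cannot replicate and should have been diluted away during selection and passage.

Correct junctions don't exclude a tandem integration, so counting copies is still worthwhile. Column DNA can remain long enough to carry adjacent copies into one droplet, though, making a duplication look deceptively close to single copy.

I would replace tp0574 with a reference in dnaA, outside the homology arms, and keep the harvest day, triplicates and 0.8–1.2 window. As one precaution, I would digest the DNA with an enzyme that separates potential tandem copies while sparing both amplicons. I am unsure how large the replication bias really is, but confident that a neighboring reference cancels nearly all of it, which matters when the penalty is discarding good lines that took so long to grow.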